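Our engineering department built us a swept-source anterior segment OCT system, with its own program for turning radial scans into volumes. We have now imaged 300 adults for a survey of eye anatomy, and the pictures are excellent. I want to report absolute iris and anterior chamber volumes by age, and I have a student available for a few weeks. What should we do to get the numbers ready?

Have the student correct the outlines in a random subset covering narrow and wide angles. Pigment dims the iris root and the pupil margin blends into the lens on your system too, so excellent pictures can still yield undersized irises. On every slice, extend the iris to the ciliary body junction and pupil edge, then recompute. Add the mean corrected-minus-automatic difference to the remaining readings, and label them as estimates. Iris readings can run 7-10% low and chamber readings about 1% high, but your program needs its own offset.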